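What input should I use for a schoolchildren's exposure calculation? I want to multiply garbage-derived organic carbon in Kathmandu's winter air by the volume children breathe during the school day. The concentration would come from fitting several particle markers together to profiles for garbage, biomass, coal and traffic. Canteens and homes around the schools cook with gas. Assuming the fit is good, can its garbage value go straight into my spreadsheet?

First add gas to your base model, then rerun with only that profile removed and compare every source. Winter fits for the Kathmandu Valley put garbage about fifty percent higher without gas, despite its tiny carbon share and almost unchanged fit statistics. Your inhaled amount would inherit that whole shift, because it equals concentration times breathed volume.

The fit cannot tell you which concentration is truer. If they differ beyond the model's uncertainty, carry both through the spreadsheet and report two exposure estimates. Otherwise, use the one that includes gas.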